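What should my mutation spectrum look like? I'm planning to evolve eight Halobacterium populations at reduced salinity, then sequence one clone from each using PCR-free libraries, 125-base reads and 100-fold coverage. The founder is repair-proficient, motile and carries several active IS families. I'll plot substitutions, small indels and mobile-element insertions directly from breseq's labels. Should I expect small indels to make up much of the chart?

Best answer: People often worry about amplification errors posing as indels, but PCR-free libraries from clones at that depth make this a minor concern.

Think instead about what a 125-base window can show of a repeated sequence perhaps ten times its length. No read contains the whole thing, and those from the middle fit equally well at copies already in the reference. A program can thus account for nearly all the reads without registering that the genome has gained another copy.

Your IS elements are such repeats, and many double a short target when they insert, ending up between its two copies. breseq can report that doubling alone, as in "(10 bp)1→2", probably because of this mapping problem. So your small-indel bar may well be tall, but partly with events taken from the mobile-element bar. You could end up blaming replication slippage for the work of transposition, while understating the DNA added at those sites about a hundredfold.

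Before plotting, pull out every short one-copy-to-two call. In Halobacterium, class those of about 8–11 bp as probable IS insertions, bearing in mind that changes within homopolymers or existing repeats usually are slippage. The error rate of this rule is unknown, and your breseq version may label more elements explicitly, so open the alignments, including clipped ends and mates. An insertion has reads passing from each flank into opposite ends of an element. For representatives of each length, run flanking PCR beside the founder, with extension for several kilobases, and look for a product roughly 0.5–2 kb larger. Count each site once, and shade confirmed and inferred insertions differently in the chart.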